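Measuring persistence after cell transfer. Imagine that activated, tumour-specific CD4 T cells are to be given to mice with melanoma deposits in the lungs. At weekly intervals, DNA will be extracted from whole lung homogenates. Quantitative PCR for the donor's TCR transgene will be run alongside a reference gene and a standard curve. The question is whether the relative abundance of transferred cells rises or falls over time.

Donors are undercounted when detection requires CD4 and many of them lack it, as happens with SMARTA cells in the melanoma-bearing lungs of cyclophosphamide-treated mice. Here the DNA comes from unfractionated tissue, and a donor carries the transgene whatever is on its surface. Any CD4-negative donors are therefore already included.

Read transgene copies from the standard curve, normalise to the reference gene and check background in lungs from mice given no cells. Compare the time points directly, and report the values as relative abundance of all donors, without correction.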